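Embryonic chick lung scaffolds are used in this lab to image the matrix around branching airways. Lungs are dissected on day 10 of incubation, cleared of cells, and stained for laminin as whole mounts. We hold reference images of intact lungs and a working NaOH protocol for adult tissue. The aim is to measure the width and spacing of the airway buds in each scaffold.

The usual approach is to soften the adult protocol, but immature matrix can collapse without its cells even in brief, dilute NaOH.

1. First agitate intact lungs for five minutes at room temperature in fresh 5 mM EDC carbodiimide in 0.1 M MES, pH 4.7. This crosslinks matrix while cells still support it.
2. Rinse, then decellularize. EDC is thought to stay outside intact cells, leaving them removable.
3. Check shape and cell removal against native lungs and uncrosslinked scaffolds, because the evidence comes from mouse pancreas. Adopt the mildest effective treatment.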